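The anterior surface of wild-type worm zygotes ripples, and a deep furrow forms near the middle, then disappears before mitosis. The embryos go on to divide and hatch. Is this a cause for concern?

No, this is normal. You are seeing cortical ruffling and the pseudocleavage furrow, both part of polarization in the C. elegans zygote. After meiosis, the sperm centrosome triggers local relaxation of the actomyosin cortex at the future posterior, and the contractile network flows toward the anterior. The anterior keeps rippling while the posterior goes smooth, and a deep furrow forms at the boundary. It relaxes at about the time the pronuclei meet.

Furrow depth varies between embryos, and even those that lack one can develop normally. Yours divide and hatch, so there is nothing to change. Pseudocleavage is also a handy staging cue: the smooth end is the posterior, and mitosis is only several minutes away.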